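Can a result change when only its point of comparison has moved? Collagen stretch is expressed relative to a starting molecular spacing, measured with X-rays. The glycating agent methylglyoxal shortens that spacing, so treated fibrils seem more extensible even when they end where controls do.

Likewise, viral entry into cell lines is often scored against a control envelope. Where the control enters poorly, probably through a block peculiar to it, other envelopes score too highly. Each comparison credits the subject with something its reference did.

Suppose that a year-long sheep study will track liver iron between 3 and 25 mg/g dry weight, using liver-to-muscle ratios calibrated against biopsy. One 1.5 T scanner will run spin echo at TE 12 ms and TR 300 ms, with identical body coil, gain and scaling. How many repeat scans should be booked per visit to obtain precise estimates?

Muscle, like the starting spacing and the control envelope, can vary independently. Here the likely penalty is imprecision rather than inflation, and repeats might be booked merely to average away noise created by the division.

On a steady scanner at short TR, moderately loaded minipig livers calibrate better without the muscle reference. For sheep this is only a suspicion, so settle it before fixing the schedule. In the first biopsied animals, regress ln(iron) on mean signal from a vessel-free 10 × 10 mm liver region, and separately on the ratio. Compare errors in held-out sheep. If liver alone does at least as well, base the bookings on its repeatability, and include a phantom scan each visit to detect drift.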